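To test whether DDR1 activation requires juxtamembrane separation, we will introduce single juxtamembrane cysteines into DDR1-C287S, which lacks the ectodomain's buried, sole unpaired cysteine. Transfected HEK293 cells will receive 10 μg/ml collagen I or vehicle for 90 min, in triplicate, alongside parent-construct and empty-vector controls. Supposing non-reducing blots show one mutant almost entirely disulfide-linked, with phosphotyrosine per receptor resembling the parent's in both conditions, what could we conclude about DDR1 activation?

Your inference depends on the linked receptors being the ones that signal. Could residual monomer supply the phosphotyrosine? If it were roughly 5–10% of the total, it would need ten to twenty times the parent's phosphorylation per molecule, which is implausible. Seeing phosphotyrosine in the dimer band would confirm this directly. Likewise, near-complete linkage arising only after lysis is unlikely, and N-ethylmaleimide in the buffer guards against it.

I also considered whether C287S makes the whole series unrepresentative, since replacing a buried residue can disturb folding or trafficking. However, the change is conservative, removes no native disulfide and is shared by your comparator. To mislead you, it would have to create a different activation mechanism, whereas a folding defect would most likely just weaken the response. A clear collagen response in the parent largely answers that concern.

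Given that response, you can conclude that collagen-induced DDR1 autophosphorylation does not require the two juxtamembrane segments to separate at the linked position. The normal basal signal also shows that tethering them there is insufficient to activate the receptor. This fits activation of preformed dimers, perhaps by clustering, although it does not prove that mechanism or exclude movement elsewhere or altered kinetics before 90 min.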